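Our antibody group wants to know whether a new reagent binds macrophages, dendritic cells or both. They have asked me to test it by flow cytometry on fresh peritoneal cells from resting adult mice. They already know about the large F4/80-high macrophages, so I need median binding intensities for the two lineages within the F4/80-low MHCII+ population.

I need sound reference populations before comparing intensities. CD115 alone would put apparent dendritic cells into my macrophage reference, because the CD115+ CD11c+ subset holds both. Neither CD64 nor CD206 cleans that up. After surface labeling, I will fix, permeabilize and stain RELMα, pooling positive cells from that subset with CD115+ CD11c− macrophages and negative cells with CD115− CD11c+ dendritic cells. Only then will I calculate medians. Support for this division is thin, so a firm selectivity claim would warrant checking CCR2 or Flt3L dependence.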